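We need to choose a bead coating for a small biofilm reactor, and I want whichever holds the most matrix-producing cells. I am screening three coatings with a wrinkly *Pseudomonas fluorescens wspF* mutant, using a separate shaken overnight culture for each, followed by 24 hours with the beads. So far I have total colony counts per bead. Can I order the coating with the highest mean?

First find out how much of each total is wrinkly. Smooth variants can spread within those two days and occupy beads too, so unequal mixtures could change your ranking. A smooth share near one third is plausible, though poorly established. Repeat with at least three independent cultures, dispersing each and splitting it across all coatings. Plate inocula and bead harvests, and record smooth / (smooth + wrinkly) for both. Rank coatings by total colony-forming units × (1 − harvest smooth fraction), remembering that this measures wrinkly attachment within a mixed population.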